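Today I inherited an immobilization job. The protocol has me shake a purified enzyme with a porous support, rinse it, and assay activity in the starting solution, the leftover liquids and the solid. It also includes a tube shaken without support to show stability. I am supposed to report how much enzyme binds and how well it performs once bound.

Would missing activity prove binding? No, because shaking with the support could inactivate enzyme that remains dissolved, and my stability tube would never show it. Yield could come out roughly doubled and effectiveness halved, though I must measure the gap here.

So both numbers will rest on protein. I'll subtract protein in the supernatant and rinses from protein offered, using support-shaken buffer as the blank and checking for precipitate. That difference over protein offered is my yield. The solid's activity over (that difference × initial specific activity) is my effectiveness.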